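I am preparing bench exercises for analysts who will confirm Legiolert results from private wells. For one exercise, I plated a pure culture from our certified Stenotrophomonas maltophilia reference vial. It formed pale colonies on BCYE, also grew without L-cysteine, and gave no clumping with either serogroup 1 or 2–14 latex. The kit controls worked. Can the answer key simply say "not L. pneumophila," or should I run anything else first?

Use that answer as written. Extra work is warranted when an unknown water isolate has typical Legionella colonies, sparse and delayed growth without cysteine, and negative latex. It may still be L. pneumophila, so it is held as presumptive pending mip qPCR or MALDI-MS.

Your culture came from a certified vial of another species, which leaves no identity in doubt. Both reactions are expected for S. maltophilia. Record the vial and reagent lots, enter the results in the key, and use it as your negative example.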